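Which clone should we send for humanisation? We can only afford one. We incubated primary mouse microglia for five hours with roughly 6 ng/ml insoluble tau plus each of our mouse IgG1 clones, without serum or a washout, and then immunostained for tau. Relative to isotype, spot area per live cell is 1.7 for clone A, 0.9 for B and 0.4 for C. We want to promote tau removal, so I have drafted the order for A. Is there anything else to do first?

Hold that order, because C is your provisional lead. Calculate net lowering as 1 − R, where R is your ratio to isotype. That gives −0.7 for A, 0.1 for B and 0.6 for C.

Your cells were digesting tau throughout those five hours, so you photographed the leftovers. Antibodies that engage Fcγ receptors well can speed lysosomal disposal enough to make cells dimmer. Complexes that fail to engage them can still accumulate, so A's brightness may reflect poor clearance.

Before paying, repeat across 0.01–10 µg/ml in three preparations, normalising within each. Then make sure C isn't simply hiding tau or keeping it outside. Stain with a non-mouse antibody to a distant epitope, and test a D265A version with identical variable domains. A rebound, possibly to twice control, argues against masking. Check for rescue with chloroquine added an hour beforehand, including tau-only wells because basal degradation is inhibited too. Measuring tau loss from the medium will address uptake.

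Support for this pattern is narrow, and it doesn't establish benefit in vivo. Humanisation changes the Fc, so recheck the direction afterwards.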